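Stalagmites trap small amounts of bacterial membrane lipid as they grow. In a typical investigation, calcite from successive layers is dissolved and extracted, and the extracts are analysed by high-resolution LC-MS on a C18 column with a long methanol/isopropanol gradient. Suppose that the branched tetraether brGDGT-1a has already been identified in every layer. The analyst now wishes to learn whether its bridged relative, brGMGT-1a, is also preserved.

Extract m/z 1019.994 and look immediately after brGDGT-1a, including its tail. Expect a double peak, roughly 0.4 and 0.7 minutes later. Bridged isoprenoid tetraethers precede their unbridged forms on C18, but borrowing that order for this branched compound would put the search in the wrong place. The offsets rest on one method, so inspect the remaining trace and measure them yourself with a characterised extract. Confirm each candidate by MS/MS: the bridge suppresses loss of a whole alkyl chain, whereas brGDGT-1b, which has the same formula, loses one readily.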